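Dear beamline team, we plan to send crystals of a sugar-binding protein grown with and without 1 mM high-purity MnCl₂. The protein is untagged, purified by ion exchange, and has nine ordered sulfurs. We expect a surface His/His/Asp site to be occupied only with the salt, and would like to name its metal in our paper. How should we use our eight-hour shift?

Dear colleagues, nickel carried over from an affinity column is the customary suspect, but your purification does not use one.

You do, however, have a site switched on by an additive, which invites the assumption that the additive is what sits there. Weak binders can end up sharing sites with trace species, probably because affinity offsets scarcity. Your side chains generally prefer zinc to manganese, and a pure salt does not exclude zinc from labware or protein. A shift spent entirely on manganese could therefore confirm a minority occupant.

Since a MnCl₂-dependent site may be mixed even when its manganese jump is clear, we will measure zinc's edge too. We will begin with emission spectra at about 12 keV on both crystal types, followed by edge scans. One crystal will then provide low-dose datasets at 6.50, 6.60, 9.60 and 9.70 keV, plus a pair for any other metal detected. Using common phases and resolution, divide each site peak by the mean sulfur peak, and multiply by sulfur's f″, about 0.8 for the lower pair and 0.4 for the upper. If both pairs show a jump, name both metals in the paper.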